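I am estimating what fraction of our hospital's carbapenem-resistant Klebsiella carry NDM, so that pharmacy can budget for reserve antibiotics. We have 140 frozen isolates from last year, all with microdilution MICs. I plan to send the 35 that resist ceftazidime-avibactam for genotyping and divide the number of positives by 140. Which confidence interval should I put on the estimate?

Fix the sampling first, because your design gives only a lower bound. Some isolates with working NDM read susceptible at the zinc levels of ordinary broth. Susceptible carriers range from none to roughly a quarter of all carriers, so you cannot borrow a correction factor.

Test all 140 by PCR for NDM, VIM and IMP. Divide the NDM positives by 140 and use a Wilson interval. Report separately how many carriers tested susceptible, and check their enzyme activity by EDTA-modified carbapenem inactivation, since some may hold broken genes. Then draw up the budget.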